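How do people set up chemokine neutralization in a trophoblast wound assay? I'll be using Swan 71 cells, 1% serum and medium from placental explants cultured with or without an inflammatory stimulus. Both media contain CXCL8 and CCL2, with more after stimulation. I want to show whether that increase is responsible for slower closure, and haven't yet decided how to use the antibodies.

**Best answer:** You are testing an increase, but an antibody binds the ordinary share of its target as readily as the extra share. If the ordinary share has a job to do, thorough blocking creates a new defect just as it cures the old one, and the two can be indistinguishable.

In your wells, one large dose could leave the wound open and persuade you that the chemokines don't matter. It could also slow the unstimulated group until the two groups match, which is easily mistaken for rescue.

The likely explanation, though it isn't proven, is that trophoblasts migrate best with baseline CXCL8 and CCL2 and worse with either more or less. Try to take away only the increase. Set up anti-CXCL8 alone, anti-CCL2 alone and both together at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, in both explant media. Give each medium isotype wells matched for total IgG.

From percentage closure, calculate rescue as (stimulated with antibody − stimulated with isotype)/(unstimulated with isotype − stimulated with isotype). You want the lowest dose that scores near 1 without slowing unstimulated wells. Then repeat that dose and those on either side with independent explant batches.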